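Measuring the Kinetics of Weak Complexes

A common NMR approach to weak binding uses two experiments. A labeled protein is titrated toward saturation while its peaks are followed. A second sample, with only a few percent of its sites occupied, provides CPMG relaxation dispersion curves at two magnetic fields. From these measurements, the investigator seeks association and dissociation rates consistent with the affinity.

Analysis should begin with the final titration spectra. Interface peaks that are weaker than residual free-bound exchange can explain suggest motion within the complex, especially if they recover on warming. Such motion can raise the bound R2 far above that expected from mass, even for a small ligand.

Conventional fitting assigns one R2 to both states and accommodates the excess by lowering the bound population, pB. The curves and |Δω| look right, yet Kd may be about tenfold too high. That figure rests on narrow evidence and represents a risk rather than a norm.

The remedy is to supply the population. With total site concentration P, total ligand L and a titration Kd from matching conditions, set S = P + L + Kd and fix pB = [S − √(S² − 4PL)]/(2P). Fit the Bloch-McConnell equations with separate free and bound R2 values per residue and field, one |Δω| per residue and a global kex. Then koff = (1 − pB)kex and kon = koff/Kd.

Expect χ² to improve only slightly. A more telling check is that high bound R2 values fall where peaks stayed weak. Agreement with the titration Kd is imposed and confirms nothing.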